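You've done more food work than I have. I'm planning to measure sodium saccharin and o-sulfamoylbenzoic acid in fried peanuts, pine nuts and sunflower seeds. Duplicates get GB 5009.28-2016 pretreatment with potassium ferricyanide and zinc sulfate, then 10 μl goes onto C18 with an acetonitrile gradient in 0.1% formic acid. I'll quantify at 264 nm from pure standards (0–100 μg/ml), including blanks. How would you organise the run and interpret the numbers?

Let's first ask whether pure standards can represent a nut extract. Suppression and enhancement are chiefly ionisation problems in mass spectrometry. We're measuring absorbance after clarification and separation, so little starch, fat or protein should accompany the analytes, and their response per microgram should be essentially unchanged.

We could still lose analyte in the precipitate, or integrate a roasting product with it. Large losses are unlikely for these water-soluble compounds after proper defatting. Overlap matters mainly for small peaks, especially the early-eluting acid, which the standard method wasn't written for. A spike before extraction in each food checks recovery, while spectra or a changed gradient check overlap.

We should also check the bottle. The standard specifies potassium ferrocyanide with zinc acetate. Zinc sulfate is a usual Carrez alternative, but ferricyanide is a different reagent and may be a naming slip, so we'd use ferrocyanide.

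We run a solvent blank, a full reagent blank and both calibration series, including several low points. The duplicates and spikes follow, with a check standard about every ten injections. We multiply concentration by extract volume and any dilution, then divide by sample mass. For 2 g made to 50 ml, 1 μg/ml means 25 mg/kg.

With recoveries around 85–110% and clean peaks, we can take the externally calibrated numbers as the foods' contents. We state the saccharin salt or hydrate basis and report weak peaks as below the quantification limit. Finding the acid establishes its presence, but attributing it to frying requires unfried material, since it can also be a sweetener impurity.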